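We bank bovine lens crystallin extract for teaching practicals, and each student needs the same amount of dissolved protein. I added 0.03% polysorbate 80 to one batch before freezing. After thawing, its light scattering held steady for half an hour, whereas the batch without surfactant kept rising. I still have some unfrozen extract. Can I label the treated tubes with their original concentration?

Measure it first. Scattering also holds steady when protein has already precipitated in the freezer and the clumps have stopped growing. That much polysorbate helps some proteins, but neither the dose nor the trace tells you your recovery.

Centrifuge thawed and never-frozen extract hard, then read both supernatants at 280 nm against matching blanks. The fraction lost is 1 − A(thawed)/A(never-frozen). Keep the original label only if that is essentially zero. Otherwise, test polysorbate around 0.025–0.1% and sugars up to hundreds of millimolar, choosing by the same measurement.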